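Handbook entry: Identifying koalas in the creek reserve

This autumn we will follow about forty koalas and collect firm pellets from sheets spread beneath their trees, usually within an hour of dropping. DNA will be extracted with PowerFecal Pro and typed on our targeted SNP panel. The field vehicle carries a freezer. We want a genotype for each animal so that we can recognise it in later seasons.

1. At collection, shake each pellet in a roomy tube containing 800 µL of CD1 lysis buffer, without breaking it. Koala cells lie on the surface, and soaking alone helps little.
2. Remove the pellet. Freezing it for later shaving can leave over half the loci uncalled, whereas washing can approach tissue quality.
3. Freeze the liquid promptly at −20°C to preserve the DNA.
4. Within a month, put the liquid alone into the kit's first step. Longer storage is untested.

Evidence is limited, so pilot the shaking on replicate pellets, comparing uncalled loci.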